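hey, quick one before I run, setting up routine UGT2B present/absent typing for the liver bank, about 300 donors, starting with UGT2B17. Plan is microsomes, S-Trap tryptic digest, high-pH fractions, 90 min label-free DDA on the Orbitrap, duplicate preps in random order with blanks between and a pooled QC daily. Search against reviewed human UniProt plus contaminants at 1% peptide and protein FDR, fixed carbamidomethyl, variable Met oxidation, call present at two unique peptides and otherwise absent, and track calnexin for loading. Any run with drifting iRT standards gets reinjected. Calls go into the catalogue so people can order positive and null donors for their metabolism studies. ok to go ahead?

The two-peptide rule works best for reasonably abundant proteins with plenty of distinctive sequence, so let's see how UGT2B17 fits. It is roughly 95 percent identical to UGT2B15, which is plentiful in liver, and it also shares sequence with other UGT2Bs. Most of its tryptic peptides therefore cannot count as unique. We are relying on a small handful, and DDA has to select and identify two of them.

A weak expresser could therefore be missed, but would a true null reliably score below two? Its digest is still full of UGT2B relatives, whose spectra could be misassigned to nearly identical UGT2B17 sequences, and traces could carry over from positive donors. Blanks cannot reveal misassignment, and a 1% FDR permits some wrong matches. With so many fractions and donors, nulls risk collecting several supposedly unique peptides and being catalogued as positive.

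Such background should be faint and patchy, whereas real protein should give substantial signal along its length. I would keep the runs but change the calling rule. Plot each donor's coverage of the detectable UGT2B17-exclusive sequence against those peptides' mean abundance. Call strong, nearly complete coverage present and patchy traces probably absent, leaving intermediates unresolved. Then confirm the probable nulls and a few positives by genotyping, which also separates deletion from low expression.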